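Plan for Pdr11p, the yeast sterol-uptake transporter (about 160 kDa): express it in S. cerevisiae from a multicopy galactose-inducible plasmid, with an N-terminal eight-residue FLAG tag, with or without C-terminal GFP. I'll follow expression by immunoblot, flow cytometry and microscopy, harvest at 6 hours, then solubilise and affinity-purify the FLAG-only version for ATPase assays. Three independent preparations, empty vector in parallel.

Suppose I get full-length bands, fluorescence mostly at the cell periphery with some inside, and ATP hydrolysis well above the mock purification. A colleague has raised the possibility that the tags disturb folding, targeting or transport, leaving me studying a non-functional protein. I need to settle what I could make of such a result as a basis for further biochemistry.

Let's follow one Pdr11p molecule. Galactose switches on strong expression, and our protein emerges with FLAG on its cytosolic end, enters the ER membrane, folds and faces quality control. If a tag seriously disrupted that, we would expect mostly ER retention, vacuolar fluorescence or fragments. Instead we have full-length protein and mainly peripheral signal. Yeast cortical ER also lies at the periphery, but retention there would normally come with a prominent ring around the nucleus. Some internal signal is unsurprising at six hours, when new molecules are still in transit.

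Could a tag spare folding and targeting but block transport? It could, and GFP is the likelier offender, but the molecule we purify has no GFP. Eight residues at the terminus would have to uncouple transport while leaving hydrolysis intact. That is possible but unlikely, and nothing in this result points to it.

Next our molecule is pulled into detergent, loses much of its surrounding lipid and waits on the resin. That may lower its activity or loosen its coupling to sterol, so we shouldn't equate its rate with that in a cell. It may also bring along a chaperone or another ATPase that the mock lacks. The mock covers ordinary resin background, so a passenger would have to bind Pdr11p specifically and supply most of the activity in all three preparations. That is the less likely reading if the preparation is reasonably clean, and a catalytic-site mutant would settle it as we move into kinetics.

So we can take this result as good evidence of full-length, largely correctly targeted Pdr11p that purifies as an active ATPase, and go ahead with the biochemistry. We haven't yet measured sterol transport. When we want that claim, we can compare tagged and untagged protein for rescue of sterol uptake in an aus1Δ pdr11Δ strain under anaerobic or heme-deficient conditions.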